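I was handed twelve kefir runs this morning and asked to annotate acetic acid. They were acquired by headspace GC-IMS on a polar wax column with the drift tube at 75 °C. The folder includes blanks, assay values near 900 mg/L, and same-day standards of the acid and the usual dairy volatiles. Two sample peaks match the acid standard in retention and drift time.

Could anything else explain this match? I would worry on a 5%-phenyl column, where acetic acid elutes early, near ethyl acetate and diacetyl. On some such setups, though not in every laboratory, those two imitate three acid peaks while around 700 mg/L of real acid goes unseen. There I would compare all three standards and test a low-yeast product with at least as much acid. An overlap with diacetyl might call for a drift tube near 120 °C or a polar column.

These runs already come from a polar column. Wax retains the acid far longer than either aroma compound or ethanol, so they cannot produce peaks at its retention time. The standards in the folder let me see that during routine annotation. I have no reason to order comparison ferments or alter the drift temperature.

I will check the blanks as usual, assign both peaks to acetic acid from their retention and drift matches, and integrate them across the twelve runs.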